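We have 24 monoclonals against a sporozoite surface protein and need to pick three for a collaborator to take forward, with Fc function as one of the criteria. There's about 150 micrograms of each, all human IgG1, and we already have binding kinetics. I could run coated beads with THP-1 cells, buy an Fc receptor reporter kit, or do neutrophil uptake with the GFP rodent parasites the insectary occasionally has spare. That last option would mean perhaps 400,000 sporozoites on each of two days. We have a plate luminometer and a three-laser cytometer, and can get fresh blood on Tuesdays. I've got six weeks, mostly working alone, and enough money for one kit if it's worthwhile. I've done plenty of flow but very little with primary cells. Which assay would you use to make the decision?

I'd make the decision with coated beads and THP-1 cells, then use the sporozoites to check the finalists. Beads let you titrate all 24 repeatedly and suit your flow experience. Your 400,000 sporozoites give only 20 to 40 wells a day, too few to rank the panel. Since all are IgG1, differences will mostly reflect epitope, affinity and glycosylation, and may be modest.

1. In weeks one and two, establish the assay with a strong binder. Coat 1 µm fluorescent NeutrAvidin beads with biotinylated antigen, opsonize for two hours at 37°C, wash, and add about 25,000 THP-1 cells at ten beads per cell. Compare a few hours with overnight, and keep the better window over isotype. Get the cells growing now, and keep them below a million per mL.

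2. In weeks three and four, run all 24 at six fourfold dilutions from 10 µg/mL, in duplicate on two days. That should take under 20 µg each. Include isotype, no antibody and a reference antibody on every plate. Rank by area under the curve of phagocytic score (percent positive times the MFI of positives). Meanwhile, use a couple of Tuesdays to practice neutrophil isolation and uptake with beads.

3. In weeks five and six, test the best five or six on sporozoites at two concentrations in duplicate, using about 10,000 parasites per well and a different donor each day. If your target is circumsporozoite protein (CSP), start with 1 and 25 ng/mL. Potent anti-CSP antibodies can opsonize live sporozoites well below the bead assay's detection floor, so µg/mL doses may hide differences and can kill parasites directly. The best range is uncertain, especially for other antigens, so go lower on the second day if uptake is uniformly high, or higher if it's weak. Include isotype, no-antibody and cytochalasin D controls. Ask the insectary now for Tuesday deliveries, and confirm that the parasites express your antigen, since antibodies to a falciparum protein usually need a transgenic line.

Choose three that combine good kinetics with reproducible uptake, ideally covering more than one epitope, and treat small differences as ties. If parasites don't arrive, neutrophils with beads are a reasonable confirmation.

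I'd skip the kit unless the THP-1 assay isn't working by week two, or your collaborator particularly wants FcγRIIIa activity, which THP-1 cells report poorly.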